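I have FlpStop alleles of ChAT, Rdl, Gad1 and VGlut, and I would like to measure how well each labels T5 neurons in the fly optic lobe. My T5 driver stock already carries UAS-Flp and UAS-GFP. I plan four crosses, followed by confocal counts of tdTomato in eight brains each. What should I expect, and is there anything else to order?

Order nSyb-GAL4. T5 neurons are cholinergic and express the receptor Rdl, so expect ChAT and Rdl to label most cells, but Gad1 and VGlut few or none. Despite having its own UAS, the reporter can stay dark, apparently where its host gene is silent.

Score double-positive cells over GFP-positive cells per brain, as a lower bound on inversion. Cross Gad1 and VGlut to nSyb-GAL4 with UAS-Flp before blaming either stock. If each labels its own pattern there, and ChAT labels T5, record any T5 zeros as valid results.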